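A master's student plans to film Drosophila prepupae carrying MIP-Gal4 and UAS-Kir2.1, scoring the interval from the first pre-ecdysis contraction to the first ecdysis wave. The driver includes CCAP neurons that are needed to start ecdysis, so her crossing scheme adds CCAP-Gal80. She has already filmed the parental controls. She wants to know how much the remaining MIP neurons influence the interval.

**Will her scheme fully protect the essential cells?**

Probably not. Gal80 must be sufficient for each cell's Gal4, and CCAP-Gal80 leaves MIP-Gal4 partly active in abdominal neuromeres 1–4, where those cells lie.

**What should she use?**

She should use Pburs-Gal80 or Burs-Gal80. These neurons also express both bursicon subunits, and either line suppresses the driver there.

**How can she confirm protection?**

Because this preference rests on qualitative larval staining, she should substitute UAS-mCD8-GFP for Kir2.1 and stain at pupal ecdysis. Protected neurons should contain CCAP without GFP, while her targets retain GFP.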